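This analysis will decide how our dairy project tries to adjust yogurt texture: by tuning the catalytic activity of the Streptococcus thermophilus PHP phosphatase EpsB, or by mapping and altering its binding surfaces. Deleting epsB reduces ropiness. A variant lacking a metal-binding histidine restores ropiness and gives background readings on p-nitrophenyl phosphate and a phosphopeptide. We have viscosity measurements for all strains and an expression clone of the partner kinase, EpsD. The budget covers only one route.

Test the variant on phosphorylated EpsD before funding either route. The case for binding surfaces assumes that the variant is inactive, but a histidine mutant can fail on several artificial substrates and still dephosphorylate its partner. Protein contacts might support a weakened active site, or a slow enzyme might have time to finish.

1. Purify wild type, the existing variant, and additional active-site mutants. Include an alanine substitution of the motif III catalytic arginine, the preferred candidate for an inactive control.

2. Purify the kinase from Escherichia coli, with its activating segment if needed, and confirm that it is autophosphorylated.

3. Combine 5 µg each of kinase and phosphatase in 50 µl at pH 8 with 1 mM manganese chloride, and incubate for two hours at 37°C. Optimize pH and metal with wild type, which may barely work at pH 7. Include wild-type, no-enzyme, and EDTA controls.

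4. Immunoblot for phosphotyrosine and total EpsD. Calculate the fraction remaining as (phosphotyrosine/EpsD with enzyme) divided by (phosphotyrosine/EpsD without enzyme). Accept a mutant as inactive only if this stays near one after long incubation. The whole decision rests on this criterion. To compare rates, use less enzyme and shorter times.

5. Complement the deletion with wild type and an accepted mutant. Check abundance and folding, and measure viscosity and cellular EpsD phosphorylation.

6. Choose activity tuning if only wild type rescues, because catalysis is then probably required. Choose binding surfaces if the accepted mutant rescues while EpsD remains hyperphosphorylated. Defer the choice if no mutant qualifies or cellular phosphorylation returns to normal with the mutant.

Evidence for this substrate mismatch is thin, and its frequency and effect in cells are unknown. Step 4 will show whether our variant has it.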